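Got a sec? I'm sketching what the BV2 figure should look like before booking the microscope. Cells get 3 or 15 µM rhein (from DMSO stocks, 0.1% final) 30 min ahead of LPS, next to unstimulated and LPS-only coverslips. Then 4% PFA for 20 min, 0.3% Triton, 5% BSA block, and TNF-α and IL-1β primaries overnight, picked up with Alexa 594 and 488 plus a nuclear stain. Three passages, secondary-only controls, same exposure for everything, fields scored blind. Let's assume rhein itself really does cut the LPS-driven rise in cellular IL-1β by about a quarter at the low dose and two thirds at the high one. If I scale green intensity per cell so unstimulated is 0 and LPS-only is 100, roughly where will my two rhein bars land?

Let's list what the rhein coverslips have that LPS-only lacks, besides less IL-1β. One thing may be DMSO. At 0.1%, its effect should be small beside a quarter or two-thirds reduction, and giving both controls the same 0.1% cancels it.

The other is rhein itself, a coloured anthraquinone that fluoresces weakly. Any green signal it left would grow with dose, so it wouldn't cancel when we subtract the unstimulated value. But to lift our high bar by ten points, it would need to supply a tenth of the entire LPS-induced Alexa 488 signal. Rhein is small, has no amine for PFA to anchor, and binds albumin, so Triton, BSA, overnight incubation and washes should remove nearly all of it. What remains is far dimmer than Alexa 488. We can confirm that by making one secondary-only coverslip a 15 µM rhein sample.

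With shared background subtracted by our scaling and the exposure below saturation, intensity should track cellular IL-1β roughly linearly. So we sketch the 3 µM bar at about 75 and the 15 µM bar at about 33.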